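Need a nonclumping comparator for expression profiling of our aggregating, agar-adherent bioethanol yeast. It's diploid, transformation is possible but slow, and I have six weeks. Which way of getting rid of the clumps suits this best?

My best bet is to delete both copies of FLO11 in one CRISPR transformation, since agar adhesion usually depends on it. Clumping can have a separate cause, though, so spend a day checking before you order anything.

Wash cells in 50 mM EDTA, then add back excess calcium, and separately try 0.5 to 1 M mannose. Clumps that disperse in EDTA or mannose and return with calcium suggest Flo1-type flocculation, making FLO1 and its relatives the better targets. Clusters that resist both and remain joined at their bud necks indicate a separation defect. In that case, sequence ACE2 and AMN1, then restore functional ACE2 or delete AMN1 as appropriate. Aggregates that resist mannose but separate with mild sonication fit FLO11.

Use a Cas9 plasmid with a dominant drug marker, a guide in a nonrepetitive region verified in both alleles, and a deletion donor with roughly 500 bp arms. Cutting both alleles avoids a second transformation. Allow two weeks for construction, two for transformation, verification and plasmid loss, and two for cultures and RNA. If the diagnosis is ambiguous, build the FLO1 and FLO11 deletions in parallel. Confirm the deletion junction, absence of the ORF and loss of clumping, and profile two independent clones alongside the parent, with at least three cultures each at matched sugar consumption, because clumps make optical density unreliable.

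In colonies, deleting FLO11 can alter many genes beyond those responding to lost structure, including its own regulators TEC1 and MGA1. This may not hold in liquid, but report differences as effects of the deletion. Before attributing key hits to clumping, check them by qPCR under conditions where neither strain clumps. Differences that persist point to Flo11 loss itself.

Deleting FLO8 is the fallback if several adhesins contribute, but its other targets will confound the comparison. I'd avoid smooth segregants or evolved nonsettling isolates, which bring unrelated genetic differences.

If you have no edited clone by week four and the clumps are sugar sensitive, compare the parent with and without methyl alpha-D-mannoside, after confirming that it disperses them. It is preferable to mannose, which is fermented, or EDTA, which starves cells of metals.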